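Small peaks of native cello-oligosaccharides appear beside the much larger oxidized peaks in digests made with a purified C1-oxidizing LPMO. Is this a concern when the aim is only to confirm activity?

No, small native peaks are expected. When a C1-oxidizing LPMO cuts near an existing reducing end, it releases a short native fragment, and the cellulose itself may carry a few soluble oligosaccharides.

Your much larger oxidized peaks confirm activity, provided they are absent from a control containing substrate and reductant without enzyme.

If you want to know where the native peaks come from, include enzyme and substrate without reductant in the next run. Native products above the substrate background there suggest a trace of cellulase, which would matter for quantitative work but would not change your conclusion.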